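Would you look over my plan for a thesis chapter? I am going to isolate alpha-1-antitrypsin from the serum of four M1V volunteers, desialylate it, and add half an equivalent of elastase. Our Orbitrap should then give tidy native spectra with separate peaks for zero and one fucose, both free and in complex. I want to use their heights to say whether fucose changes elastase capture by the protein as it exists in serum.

Those peak heights will come from protein already altered by your cleanup. Untreated M1V gives relatively more elastase complex when it carries one fucose. Neuraminidase treatment keeps the fucose but eliminates the difference, so your tidy spectra would misleadingly suggest no effect.

Hold back some of each volunteer's protein and run it beside the digest at the same elastase dose. In both, divide complex by free intensity for otherwise matching glycoforms, then divide the one-fucose ratio by the zero-fucose ratio. Repeat independently to gauge scatter, and build the chapter's claim about serum protein on the untreated samples.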